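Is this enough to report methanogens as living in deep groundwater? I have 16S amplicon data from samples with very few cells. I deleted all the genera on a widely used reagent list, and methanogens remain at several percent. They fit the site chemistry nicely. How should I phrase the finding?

For now, write that methanogen sequences were detected but contamination could not be excluded. Extraction blanks can contain archaea, methanogens included, and reagent lists miss them because the underlying work concentrated on bacteria. Matching chemistry doesn't close that gap, and no percentage is known to be safe.

To claim more, sequence your own sampling, extraction, and no-template controls, even bandless ones, using the primers that detected the methanogens. Compare exact variants before deleting anything. Those found repeatedly in groundwater and missing from the controls can be called probable residents.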